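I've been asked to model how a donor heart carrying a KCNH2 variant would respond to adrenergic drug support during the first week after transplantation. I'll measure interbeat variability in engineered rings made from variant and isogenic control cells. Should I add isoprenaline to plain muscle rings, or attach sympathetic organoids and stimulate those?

Genetic background is the obvious worry, but the isogenic control covers it.

What makes me pause is testing one cell type without its usual partners, since a defect that needs those partners would vanish. Deleting an adhesion protein can seem not to affect migration when cells are seeded too sparsely to form junctions. With KCNH2, the missing partner would be the sympathetic neuron, which variants can make hyperactive. Firing such neurons with nicotine under atropine provokes irregularity that propranolol doesn't prevent, whereas isoprenaline steadies the beat.

For that to mislead me, though, the heart I'm modelling must receive sympathetic input. Transplantation cuts those nerves, and any regrowth takes months. In the first week, adrenergic drugs reach the muscle through the blood, much as they do from a bath. Organoids would add a connection that the patient lacks.

I'll use plain rings, record a baseline, add 1 µM isoprenaline, and compare the change between genotypes.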